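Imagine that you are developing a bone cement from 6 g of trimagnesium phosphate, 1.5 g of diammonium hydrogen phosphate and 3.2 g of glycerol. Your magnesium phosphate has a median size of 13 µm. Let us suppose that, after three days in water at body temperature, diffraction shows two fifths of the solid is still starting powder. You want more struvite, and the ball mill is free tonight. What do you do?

Most of you would grind it. More surface, more reaction, you say. But take this powder down to 3.5 µm and your leftover fraction will be no smaller. Worse, about ninety percent of your struvite goes missing, while another product, dittmarite, roughly triples. You also push more than twice as hard on the syringe.

Now count the crystal waters. Struvite needs six, and dittmarite gets by on one. If, as seems likely, dittmarite is what grows when water runs short, and if small grains keep the bath from soaking in, you have an explanation. If long grinding instead makes the powder reactive in a way that favours dittmarite, even free access to water would not rescue you.

So do fines have a use? Certainly. Swap 1.5 g of your 6 g for them, and fresh paste injects with about a third of the force, although you pay with some struvite and a month on the shelf erases the benefit. Your goal, though, was struvite. Accept the residue, stay at 13 µm, and leave the mill off.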